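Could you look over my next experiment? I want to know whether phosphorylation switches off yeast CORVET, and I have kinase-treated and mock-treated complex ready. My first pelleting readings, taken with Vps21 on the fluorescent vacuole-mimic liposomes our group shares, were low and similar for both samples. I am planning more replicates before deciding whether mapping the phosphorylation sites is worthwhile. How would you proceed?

Change the liposomes before adding replicates, because you cannot detect inhibition until mock-treated CORVET tethers well. Shared vacuole-mimic stocks usually contain 1–2 mol% PI3P, and CORVET needs about 10. Raise long-chain PI3P to 10 mol% and lower PC to 37.6. Retain the whole background: dilinoleoyl PC, PE, PS and PA, soy PI, ergosterol, diacylglycerol and your label. A dilinoleoyl PC/PE shortcut fails despite the extra PI3P. This working level rests on sparse evidence, so confirm that mock-treated complex clearly beats buffer-only and Rab-free controls, and then compare your treatments.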